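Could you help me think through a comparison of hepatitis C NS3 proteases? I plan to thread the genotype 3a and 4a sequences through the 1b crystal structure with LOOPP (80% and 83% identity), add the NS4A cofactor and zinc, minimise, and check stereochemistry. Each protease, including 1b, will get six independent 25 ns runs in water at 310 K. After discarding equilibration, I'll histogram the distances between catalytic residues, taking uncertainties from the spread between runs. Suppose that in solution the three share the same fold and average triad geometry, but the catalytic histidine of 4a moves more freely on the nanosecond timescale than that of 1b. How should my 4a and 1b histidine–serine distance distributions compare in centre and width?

My first question is whether the simulations would report the sequences or the way their starting structures were built. The 1b protease starts from a crystal structure, whereas 4a starts from a LOOPP model, and poor packing could shift or loosen its triad. For that to dominate, though, I would need an alignment error or a misplaced side chain near the active site that persisted through equilibration. At 83% identity, the alignment should be essentially unambiguous, the catalytic residues are conserved, and the backbone comes almost directly from the template. Different programs should give very similar active sites, and modest local strain should relax early. With NS4A and zinc included and the histidine protonation treated identically, I expect this effect to be small.

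Next I wonder whether 25 ns is long enough. It would be inadequate for rearrangements taking microseconds, but the difference you describe occurs over nanoseconds. Six runs give 150 ns per protease before equilibration is discarded, so they should sample that motion repeatedly. A run trapped in an unusual rotamer would also stand out in the spread between runs.

Finally, I consider whether the distance would register the extra freedom. A histidine could in principle move while staying equally far from the serine, but that would be a rather special motion. Rocking of the ring and brief breaks in the hydrogen bond will generally change the distance from histidine NE2 to serine OG.

I therefore expect the two distributions to have about the same centre, with 4a broader and lower at its peak than 1b. Because close contact limits the short side, the extra width may appear partly as a tail towards longer distances. I would compare the median and width from each run, expecting similar medians and a consistently larger width for 4a.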